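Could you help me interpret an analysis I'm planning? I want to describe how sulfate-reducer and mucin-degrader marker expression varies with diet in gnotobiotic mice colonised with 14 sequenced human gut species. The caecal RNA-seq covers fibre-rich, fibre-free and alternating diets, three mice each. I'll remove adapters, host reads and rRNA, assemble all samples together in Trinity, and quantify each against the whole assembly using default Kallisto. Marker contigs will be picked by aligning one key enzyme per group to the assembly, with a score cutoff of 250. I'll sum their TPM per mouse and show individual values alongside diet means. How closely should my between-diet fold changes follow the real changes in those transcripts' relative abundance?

The detail that stands out is using Kallisto on a pooled Trinity assembly, which will contain redundant and overlapping contigs. Kallisto assigns reads by shared 31-base sequences without full alignment, so could it put them in the wrong place? To distort your fold changes, it would have to move a substantial share of reads into or out of the marker set, and do so differently between diets.

That is unlikely here. Homologous genes from distinct gut species usually differ enough in nucleotide sequence to be separated, and your reference is built from the very reads you are quantifying. Most of the ambiguity will be among near-identical contigs of the same gene. These will generally pass your cutoff together, so summing their TPM cancels any misallocation among them. Every mouse is also quantified against the same index, so a consistent proportional bias drops out of the ratio. Full alignment would face the same ambiguous reads and should give much the same answer.

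Your fold changes should therefore follow the real changes in those transcripts' relative abundance closely, in both direction and approximate size. With three mice per diet, variation between animals will limit precision far more than the quantifier does. As a rough guide, changes of twofold or more in well-covered markers should be evident, while small shifts or ratios based on few reads will be noisy. Plotting each mouse beside the diet mean shows this well, so go ahead as planned.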